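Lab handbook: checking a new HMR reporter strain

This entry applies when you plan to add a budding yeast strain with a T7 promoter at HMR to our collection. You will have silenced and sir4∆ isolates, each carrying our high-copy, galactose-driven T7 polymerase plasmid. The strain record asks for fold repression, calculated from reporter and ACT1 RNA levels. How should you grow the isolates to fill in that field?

Most people would simply culture them in galactose throughout. For unknown reasons, that gives about 2.5-fold repression, against about 200-fold two hours after induction.

1. Pre-grow both isolates in selective 2% raffinose, to keep the polymerase uninduced.
2. At an OD600 near 0.7, add galactose to 2%, so that exposure starts together.
3. Harvest after two hours, while the block is strong, confirming robust sir4∆ signal.
4. Divide sir4∆ by silenced RNA, each normalized to ACT1 to correct for input.
5. Record the induction time too, because the ratio depends on how the cells were grown.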